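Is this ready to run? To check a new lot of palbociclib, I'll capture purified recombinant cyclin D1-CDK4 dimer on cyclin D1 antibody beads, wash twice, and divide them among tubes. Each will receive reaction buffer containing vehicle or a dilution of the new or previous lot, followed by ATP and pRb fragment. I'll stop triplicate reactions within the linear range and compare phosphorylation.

Testing an inhibitor on antibody-captured enzyme can go wrong when treatment changes which complexes are collected and the drug is then washed out. That is probably why cyclin D1 precipitates from palbociclib-treated cells retain activity and T172 phosphorylation while p21 precipitates show a decrease. The active kinase appears to be left p21-free, and works again on the beads.

For that to happen, the drug must act before capture, on a mixture of complexes. You have a single purified dimer with no p21 to gain or lose, and the drug arrives after the last wash and stays throughout the reaction. Activity on your beads will reflect inhibition directly.

Go ahead as written. Express each reaction as a percentage of vehicle, fit a dose-response curve for each lot, and compare their half-maximal inhibitory concentrations.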